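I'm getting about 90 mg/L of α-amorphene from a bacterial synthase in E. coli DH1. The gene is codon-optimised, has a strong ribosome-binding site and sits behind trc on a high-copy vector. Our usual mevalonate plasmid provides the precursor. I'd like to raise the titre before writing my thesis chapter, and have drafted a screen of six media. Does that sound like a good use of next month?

Screening now could find the best broth for a strain that is short of synthase. None of those design features guarantees enough enzyme to clear farnesyl diphosphate (FPP), and the excess inhibits mevalonate kinase.

Spend the first fortnight on the promoter. Give the synthase its own T7-driven ColE1-type plasmid, and change to DH1(DE3) to provide T7 RNA polymerase. The mevalonate genes should stay at a moderate level, under lacUV5 on p15A. For your control, change only the synthase promoter back to trc.

Try a few IPTG concentrations with each strain, bearing in mind that the inducer acts on both plasmids. Sample the overlay daily for three days and convert to titre as concentration × overlay volume ÷ aqueous volume, accounting for evaporation. If you can also show more soluble enzyme and less FPP alongside a higher titre, your chapter will have good evidence for the bottleneck.

You might triple production, though few synthases have been examined and some barely respond. Let your control decide, then screen media with the winner.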